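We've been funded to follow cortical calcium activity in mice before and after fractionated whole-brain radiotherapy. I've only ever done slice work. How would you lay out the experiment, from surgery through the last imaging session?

Irradiate first and implant afterward, with separate shams replacing the "before" recording. Radiotherapy can degrade cemented plastic windows optically, mimicking lost activity in a way neither baselines nor shams control for.

I'd use widefield imaging through intact skull in transgenic GCaMP mice, which is forgiving surgery and avoids drifting viral expression. Choose two-photon imaging through a glass window if you need single cells.

- Randomize age-matched mice to irradiation, for example ten 3 Gy fractions over two weeks, or identically anesthetized shams.
- About a week afterward, scalp and weight permitting, fit both groups with a clear skull cap and headpost.
- After two weeks of recovery, habituate to head fixation for a week.
- Image awake at 4, 8 and 12 weeks after irradiation, about 20 minutes each, tracking movement and interleaving 405 nm frames for hemodynamic correction. Then perfuse.

Budget roughly 12 mice per group, refining that after a small pilot, and have a physicist verify dose. Not every window type may suffer, so if within-mouse baselines are essential, first confirm yours stay as clear in irradiated mice as in shams throughout follow-up.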